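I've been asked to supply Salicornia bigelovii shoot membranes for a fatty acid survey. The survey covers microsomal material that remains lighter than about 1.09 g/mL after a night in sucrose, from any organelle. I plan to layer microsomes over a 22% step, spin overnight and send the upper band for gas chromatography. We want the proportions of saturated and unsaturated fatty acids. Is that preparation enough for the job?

This sample is defined by its density, whatever organelle it comes from, and 22% sucrose sets the requested boundary of about 1.09 g/mL. A request for tonoplast would be different. From these shoots it bands at an estimated 1.12 g/mL (26–31% sucrose) overnight, so a light cut could miss much of it, and I would pool the V-ATPase peak from a continuous gradient. Here, anything that sinks through the step falls outside the survey by definition. I'll use the 22% step and send the upper band.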